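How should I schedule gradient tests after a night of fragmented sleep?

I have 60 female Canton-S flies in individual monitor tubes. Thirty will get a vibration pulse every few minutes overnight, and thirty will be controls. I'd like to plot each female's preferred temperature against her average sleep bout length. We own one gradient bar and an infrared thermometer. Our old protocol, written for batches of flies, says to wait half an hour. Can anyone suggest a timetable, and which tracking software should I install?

**Best answer:** You can skip the software and cut the wait to three minutes. A fly on her own picks a spot in about that time, and a single reading then is close to what you would get after 10 or 20 minutes.

That changes your whole timetable. Half-hour trials add up to more than 30 hours of bench work. Long days would bias the late females warm, because preference increases during the light phase. They could also hide your effect, since a couple of hours of catch-up sleep can remove the warm shift caused by sleep loss.

Here is what I would do.

1. Pilot the timing, because it has not been widely tested. Try 3, 10 and 20 minutes with a dozen or so spare females apiece. Stay with three unless the drift is appreciable next to the 1–2°C you might expect. Keep your old timing for batches.
2. Pick a two-hour slot in the flies' mid-afternoon. Divide its length by trial plus handling time: 120 ÷ (3 + 2) = 24 flies. Three daily cohorts of 20 will fit comfortably.
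3. Include ten treated females and ten controls each day, in alternating order. Stagger the vibration schedules so that each ends the same short time before that female's test.
4. Give the bar Fluon-coated walls and a coated lid, and let an 18–30°C gradient equilibrate for ten minutes. Keep the lights steady, the room around 25°C and the humidity at 50–65%.
5. Check your infrared thermometer against a contact probe, since bare metal and plastic lids mislead it.
6. Put in one female, leave her for three minutes, and write the temperature at her position beside her tube number.
7. Take her out and verify the gradient before loading the next.

As a further check, untreated females should make similar choices on consecutive days.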